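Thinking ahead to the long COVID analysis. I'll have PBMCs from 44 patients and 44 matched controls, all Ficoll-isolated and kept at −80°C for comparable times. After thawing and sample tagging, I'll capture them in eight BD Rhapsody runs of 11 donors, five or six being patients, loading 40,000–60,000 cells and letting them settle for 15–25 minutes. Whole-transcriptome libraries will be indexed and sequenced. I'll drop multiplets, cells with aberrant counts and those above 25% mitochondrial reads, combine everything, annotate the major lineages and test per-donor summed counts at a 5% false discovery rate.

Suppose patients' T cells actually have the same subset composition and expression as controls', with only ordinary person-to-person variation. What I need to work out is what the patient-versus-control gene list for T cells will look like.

Testing summed counts borrows methods developed for bulk RNA sequencing. These assume independent biological samples, adequate counts and no technical factor that tracks the comparison. Summing by donor supplies 44 independent samples per group, so ordinary person-to-person variation enters the error estimate. Roughly 3,000–5,000 captured cells per donor, with T cells usually the largest lineage, should provide ample counts even after filtering.

The capture method works best with intact, viable cells, and PBMCs stored at −80°C can lose viability and acquire stress signatures, some of which will pass a 25% mitochondrial cutoff. To create false hits, however, that damage would have to differ systematically between groups. Isolation and storage are comparable, and every run contains nearly equal numbers of patients and controls. Storage, settling and run effects should therefore mainly add noise.

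Damaged cells also release RNA, so a real difference in patients' monocytes could leak into the T-cell counts. However, donors pooled in one cartridge share much the same ambient RNA, and multiplet removal limits direct contamination. Any residual difference is likely to be too small to survive correction.

The T-cell gene list will most likely be empty. When no genes truly differ, a well-calibrated procedure at a 5% false discovery rate returns no discoveries about 95% of the time or more. About 5% of genes will have unadjusted p-values below 0.05, and imperfect model fit might let an occasional borderline gene through, but no substantial patient signature is expected. Including run as a covariate will improve precision.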